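A size-exclusion column is often used to count the subunits in a purified protein. Because shape and dissociation also affect elution, an assembly of six can appear where one of four should, and seem to confirm a crystal structure. Settling the count takes a mass measurement that is independent of shape.

Blots of the cell-death protein gasdermin D set a related trap. Macrophage-like cells infected with mycobacteria can contain two nearly equal fragments, and only one lines up with the pore-forming form. Measured together, they overstate activation. Each method reports a single coordinate, which different things can share.

**Exercise**

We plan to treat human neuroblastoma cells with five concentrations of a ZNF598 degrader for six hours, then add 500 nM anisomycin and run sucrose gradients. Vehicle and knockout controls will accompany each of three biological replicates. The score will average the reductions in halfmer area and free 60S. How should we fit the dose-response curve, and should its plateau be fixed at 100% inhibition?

**Solution**

Examine the score before the fit. The halfmer shoulder, like the column peak, is identified by position, and like the gasdermin band it may hold two species. One is the remnant of ribosome splitting. The other is possibly a queued initiation complex. Whatever the explanation, anisomycin still induces halfmers in ZNF598 knockouts. If they stayed constant and supplied half the score, complete inhibition would read 50%, and forcing a plateau of 100% would distort the fitted potency. Rescaling halfmers to the knockout would only amplify noise.

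Report halfmers separately, and score what ZNF598 loss suppresses, namely the passage of polysomes into both 60S and 80S. Add unstressed partners for all samples. For each of these three regions, let Δ be the drug-induced change in its fraction of total ribosomal absorbance. Inhibition is then 100 × (Δvehicle − Δtest)/(Δvehicle − Δknockout). Average the regions with clear control separation, giving one value per dose per replicate. Fit those values with the plateau free, since this score still needs validation for acute degradation.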